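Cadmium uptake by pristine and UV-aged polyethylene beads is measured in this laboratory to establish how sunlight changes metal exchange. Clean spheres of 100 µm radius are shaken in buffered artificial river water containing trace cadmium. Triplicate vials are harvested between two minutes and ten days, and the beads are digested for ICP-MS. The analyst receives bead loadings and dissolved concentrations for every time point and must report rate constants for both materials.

1. Confirm that loading reaches a plateau, the isotherm is linear and depletion is below 10%. Without a plateau the constants may be unidentifiable, while saturation or depletion requires different equations.

2. Treat q = qe[1 − exp(−kt)] as a benchmark only, where q is loading and qe its plateau. Influx is unusually fast while diffusion layers develop in the polymer, and this equation compensates by raising k, sometimes about tenfold, while still looking good. Unequal inflation can reverse the apparent effect of aging.

3. Remove (0,0) and fit q = qe − (qe − q0)exp(−kt) with q0 free. This step matters most. The intercept stands for rapid early uptake, so including the origin brings back much of the error, however clean the beads were.

4. Describe the early phase explicitly by fitting dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated numerically from q(0) = 0. Here r0 is the initial rate and τ the relaxation time. Keep all four parameters positive. Begin from step 3 and try several τ values with r0 ≈ q0/τ, because one start may find a false minimum.

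5. Adopt this model if it removes systematic early residuals consistently across starts. Use step 3 if the transient ended before sampling, or step 2 if q0 is negligible and the constants agree. Report the range when the data cannot decide.

6. Calculate K = qe/Cw and ku = K·k, with loading and water concentration Cw both per unit mass. Compare k, K, ku and τ separately, since stronger partitioning can raise the uptake constant ku while the release constant k falls.

7. If internal diffusion limits uptake, calculate layer thickness δ = akτ/3, for radius a, and diffusion coefficient D = δ²/τ. Check that δ is well below a and compare D with independent measurements. The model has little outside validation, and a closer fit alone does not prove its mechanism.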